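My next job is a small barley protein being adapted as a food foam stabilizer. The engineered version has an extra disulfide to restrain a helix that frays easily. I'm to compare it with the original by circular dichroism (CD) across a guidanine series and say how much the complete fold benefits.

That restrained helix reminds me of diselenide-bridged insulin glargine, where core hydrogen exchange barely slows despite a fivefold prediction from two-state CD fitting. Whether barley protein behaves likewise is unknown, so I'll check.

I'll collect CD curves and NMR exchange rates for both versions, holding buffer, pH and temperature constant and limiting self-association. The most protected amides give a second gain, RT ln[k(original)/k(engineered)], to list beside CD's. Agreement within error means I keep CD. If exchange lags badly, I'll present both without crediting either to the complete fold.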